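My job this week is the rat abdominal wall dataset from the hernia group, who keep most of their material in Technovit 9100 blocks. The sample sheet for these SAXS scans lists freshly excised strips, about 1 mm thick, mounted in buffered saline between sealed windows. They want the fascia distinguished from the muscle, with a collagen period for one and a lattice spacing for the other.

The preparation decides where I look. Had they scanned their resin blocks, I would expect muscle peaks at about 1.4 times native q and possibly no collagen peaks, even in strong fascia. These strips went straight into saline and never met resin, so I can use ordinary positions and segment by the peaks.

I will start the equatorial pair at 0.17 and 0.30 nm⁻¹, refine on summed sectors, and run two Gaussians with a background through the pixels. Spacings follow from d = 2π/q. As always, I want a position ratio close to √3 and scattering at right angles to the fibres. Fresh muscle sometimes gives no lattice peaks, so I will inspect the sums first.

For fascia, I will fit the fifth and sixth meridional orders near 0.47 and 0.56 nm⁻¹, avoiding the third because it can overlap muscle. Their areas will mark the fascia, and D = 2πn/q will give its period. Both sets of values can be reported as near native, with no shrinkage factor.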